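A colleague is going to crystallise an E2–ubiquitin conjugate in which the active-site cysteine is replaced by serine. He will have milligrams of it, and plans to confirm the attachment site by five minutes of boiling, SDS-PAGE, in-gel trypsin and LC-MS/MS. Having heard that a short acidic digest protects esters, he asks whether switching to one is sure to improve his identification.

No. It improves detection of ADP-ribose esters, but that advantage is not established for diglycine. His original plan is workable, because abundant serine-linked E2 conjugates give identifiable peptides despite some loss to heat and overnight digestion.

He should compare boiled and unheated portions on a gel, dropping the heat if the conjugate weakens, and then search for +114.0429 Da. If the site is missing while a charged UbcH5c C85S standard works, he can try Arg-C Ultra and Lys-C at pH 5 and 37 °C for three hours. Once fragments locate diglycine on the engineered serine, he should set up his trays.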